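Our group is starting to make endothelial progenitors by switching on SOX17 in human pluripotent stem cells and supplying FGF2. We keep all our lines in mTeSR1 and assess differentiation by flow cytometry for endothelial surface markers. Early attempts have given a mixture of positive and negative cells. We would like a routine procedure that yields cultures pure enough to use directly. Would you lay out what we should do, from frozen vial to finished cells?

A flow profile like yours is the product of two stages: the weeks the stem cells spend growing and the days they spend converting. It is natural to tune only the second, but the first can be worth some thirty percentage points of purity. Cells accustomed to albumin-free E8 can convert more completely than cells from mTeSR1, and extra FGF2 does not make up the difference. Nobody knows whether albumin itself is responsible.

1. Thaw with Y-27632 overnight, allowing recovery in the original medium if needed.
2. Move the cells to E8 for multiple passages before banking or inducing. Three is a sensible start, though no minimum is established. Retain a parallel mTeSR1 culture when first testing each line.
3. On day 0, feed Advanced DMEM/F12 supplemented with GlutaMAX, ascorbic acid and at least 500 ng/mL doxycycline. Maintain induction for no less than four to five days.
4. On day 2, dissociate and reseed at lower density, since omitting this sharply reduces conversion.
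5. Supply 25–50 ng/mL FGF2 from day 2 to harvest. VEGF and EGF are poor substitutes.
6. Across days 5–8, measure CD31/CD34 co-expression and VE-cadherin, and pick your harvest day. Include cultures without doxycycline and without FGF2. Do not rely on CD34 or VE-cadherin alone, as either can appear without CD31.
7. For extended growth, transfer to EGM-2 with SB431542. CD34 should fade while CD31 and VE-cadherin remain.
8. Test acetylated LDL uptake, tube formation and ICAM1 induction by TNF-α. These assays do not prove that the cells form perfusable vessels.

Support for the E8 step comes from a single embryonic line in one laboratory, and some lines may do well without it. Judge the gain by inducing your two cultures identically and harvesting on the same days. Do not assume that it carries over to other differentiation protocols.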